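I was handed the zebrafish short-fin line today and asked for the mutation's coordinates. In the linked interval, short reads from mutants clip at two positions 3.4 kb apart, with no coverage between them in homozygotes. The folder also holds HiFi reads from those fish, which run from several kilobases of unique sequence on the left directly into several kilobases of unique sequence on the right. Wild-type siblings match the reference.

Can I take these positions as breakpoints? Clipping misleads when carriers have sequence the reference lacks and its reads settle on a similar repeat somewhere intact. Here, though, single long molecules already cross the whole change, anchored uniquely on both sides, with no extra sequence between the flanks. That settles the location, and the missing coverage agrees.

I will call a 3.4 kb deletion, take its coordinates from the HiFi consensus, and note any microhomology at the join. Then I will list the affected exons and order ordinary genotyping primers.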